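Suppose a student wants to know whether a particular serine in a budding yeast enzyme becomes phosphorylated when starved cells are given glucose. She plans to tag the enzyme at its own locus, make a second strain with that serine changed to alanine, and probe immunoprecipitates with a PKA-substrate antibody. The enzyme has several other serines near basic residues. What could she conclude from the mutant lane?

The other serines matter, because this antibody recognizes a motif and could bind at several of them.

**1. Would a surviving band rule out her serine?**

No. Other sites could supply the signal. On SIK2 overexpressed in mouse hepatocytes, the glucagon-induced motif band withstands single substitutions and vanishes with three or four combined. She must check whether her yeast enzyme behaves similarly.

**2. How should she check?**

She should blot both strains with and without glucose, divide each phospho-signal by total recovered enzyme, and compare the fed-minus-starved differences. If the mutation brings induction down to background, her serine is needed for the signal.

**3. What should she do if induction persists?**

She should keep her serine as a candidate and find other responsive sites by mass spectrometry of starved and fed samples. Next she should confirm them on the endogenous enzyme, for example with site-specific antibodies validated against alanine mutants. Then she should blot combined mutants beside wild type and the singles to find a set that removes the glucose response.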